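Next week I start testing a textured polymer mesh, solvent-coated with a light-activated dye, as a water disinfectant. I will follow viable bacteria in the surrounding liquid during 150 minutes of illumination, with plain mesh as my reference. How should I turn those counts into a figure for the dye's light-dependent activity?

Measure both meshes in darkness before subtracting anything. Uncoated rough acrylic removes about half of suspended E. coli within a couple of hours unlit, while ZnF16Pc-coated acrylic removes very little, so subtraction undersells that sensitizer. The coating may keep cells from attaching, or the solvent and rinses may change the surface.

Run each mesh lit and dark, three times, for all 150 minutes, and compare log reductions. If your dark values disagree, report plain mesh separately and use coated lit minus coated dark, less any extra loss that illumination causes with plain mesh.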